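A dark gap in slice after slice of an optical eye scan is easily taken for detached tissue. However, the conventional scanner detects only one polarization of light, and collagen can alter that polarization, making intact tissue look dark from several viewing planes.

Likewise, two different antibodies can both fail to stain a repeat protein in mouse sections, although denatured extracts contain it. The protein possibly folds out of their reach, and both need an accessible target. In both examples, the confirming observation is open to the same failure as the first.

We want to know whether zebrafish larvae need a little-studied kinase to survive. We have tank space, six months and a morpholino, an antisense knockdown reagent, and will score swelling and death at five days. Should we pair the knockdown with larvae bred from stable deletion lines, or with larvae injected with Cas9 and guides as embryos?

The second pairing compares two injected reagents through one nonspecific outcome, and tests with a common blind spot can endorse each other's mistakes.

| Part | Eye | Mouse | Fish |
|---|---|---|---|
| Agreeing tests | Several slices | Two stains | Knockdown and injected Cas9 |
| Common limit | Polarization | Accessibility | General sickness |
| Independent test | Polarization-independent scan | Denatured extract | Inherited deletion |

The fish reagents need not share a mechanism, since each could harm larvae in its own way and make the kinase seem vital.

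In Drosophila, RNAi and somatic CRISPR can agree on immobility that germline nulls lack. For these fish that is a suspicion, and the stable lines are the way to test it. Sequence two independent null alleles, cross their carriers, and score genotyped larvae under the same conditions, allowing for maternally supplied product. Claim a requirement if the nulls share the defect. Unlike the rescanned eye, a normal mutant leaves a further question, because it may have compensated. In that event, inject the morpholino into nulls and wild-type siblings. Compensation should protect the nulls, while an artifact should sicken both.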